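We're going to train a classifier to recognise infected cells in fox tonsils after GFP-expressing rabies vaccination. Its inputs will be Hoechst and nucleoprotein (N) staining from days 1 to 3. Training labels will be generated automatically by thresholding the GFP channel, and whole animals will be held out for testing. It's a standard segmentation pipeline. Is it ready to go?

Best answer: Leakage between training and test images is handled by holding out whole animals. Look instead at the reference labels, which come from an indicator assumed to work equally well at every stage. When a reference misses late cases, a model is taught to reject them, and testing against that reference rewards the mistake.

Your reference matches N on day 1. From day 2, however, some strongly N-positive cells lack GFP, probably because N persists in inclusions after the reporter is lost. You would label these uninfected, encouraging the classifier to undercount later days.

Rebuild the labels around N. Mark a nucleated cell as infected when its cytoplasmic N exceeds a threshold from unvaccinated and secondary-only controls. Review N-only examples by eye for inclusions, flagging debris and purely phagosomal signal. Keep GFP as a separate annotation, and report sensitivity for double-positive and N-only cells on each day.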